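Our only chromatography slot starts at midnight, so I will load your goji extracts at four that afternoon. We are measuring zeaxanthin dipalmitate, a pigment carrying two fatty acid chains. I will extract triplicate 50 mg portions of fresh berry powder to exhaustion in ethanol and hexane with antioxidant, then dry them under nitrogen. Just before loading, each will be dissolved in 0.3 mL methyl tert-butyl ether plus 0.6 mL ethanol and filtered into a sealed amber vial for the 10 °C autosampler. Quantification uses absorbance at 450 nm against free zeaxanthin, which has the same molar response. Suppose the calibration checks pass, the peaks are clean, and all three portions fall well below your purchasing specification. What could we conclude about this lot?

A low result could reflect pigment left in the powder or lost to oxidation, but exhaustive extraction in ethanol and hexane suits this oily molecule, and antioxidant, nitrogen and sealed amber vials should protect it. Calibration with free zeaxanthin is sound too. The fatty acids leave the light-absorbing system unchanged, so we obtain moles of pigment and convert using the ester's molecular weight.

Those chains do change solubility, however. Free zeaxanthin has two hydroxyl groups that interact with ethanol, whereas the dipalmitate has both capped with sixteen-carbon chains. It dissolves well in the ether and poorly in alcohol, and our final solvent is two-thirds ethanol. If the powder held, for illustration, 1 to 2 mg per gram, each vial would contain 50 to 100 µg in 0.9 mL. That is an appreciable load for a waxy pigment in a mostly unfavorable solvent. It could dissolve at room temperature, pass through the filter, and then become supersaturated at 10 °C. From four until midnight, it has at least eight hours to crystallize and settle or coat the glass. The needle would sample only what remained dissolved.

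Would our checks notice? The standard is a different compound and could stay in solution, so calibration would pass. Precipitation creates no breakdown products, so the peaks would be clean. All three portions share the same solvent and wait, so they could fall together, and approaching the same solubility limit might even improve their agreement. We do not know that limit in this mixture, so the loss is not certain, but it is a serious risk.

We could not yet conclude that the lot is below specification. We should keep the extracts dry, cold and dark under nitrogen, then dissolve them just before the midnight run and inject at room temperature, alongside a known dipalmitate sample at the specification level. If that sample is fully recovered and the berries still read low, rejecting the lot would be justified.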